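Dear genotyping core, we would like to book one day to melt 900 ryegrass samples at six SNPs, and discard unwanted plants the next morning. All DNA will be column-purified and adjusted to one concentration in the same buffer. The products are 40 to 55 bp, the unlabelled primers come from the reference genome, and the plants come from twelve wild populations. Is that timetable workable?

The usual worry, salt differences shifting the curves, is covered by your uniform purification and buffer. Our concern is that primers fitted to one sequence must retrieve many. Whatever binds poorly at such a step ends up looking rarer than it is. In selections for RNA switches, an excellent candidate can wash away simply because its fold hides the stretch used to tether it.

In your plants, a chromosome with an unknown variant beneath a primer could similarly fall behind, probably by entering amplification late. You might discard carriers of the very allele you want.

Even a variant under the 5' end can make a heterozygote melt more like the homozygote of the perfectly matched allele, so please allow time for a pilot. Send two plants per population, along with spare markers. We will flag assays giving several heterozygote shapes and repeat the odd samples. We will then sequence about 500 bp from each curve group using outside primers, because the small product would only return your primer sequences. Book the full run after any assays with variable primer sites have been replaced.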